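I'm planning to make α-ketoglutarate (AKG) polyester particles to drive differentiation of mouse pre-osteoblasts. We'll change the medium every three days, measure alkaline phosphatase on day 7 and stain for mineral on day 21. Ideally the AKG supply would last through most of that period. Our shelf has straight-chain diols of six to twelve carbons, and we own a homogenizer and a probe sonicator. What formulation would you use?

Before tuning how long the supply lasts, consider what else gets supplied. An ingredient chosen to slow a material's breakdown is eventually set free by that same breakdown, and cells that swallow the material may meet far more of it than the medium would suggest.

Pre-osteoblasts readily engulf these particles, and hydrolysis yields as many diol molecules as AKG. Your wish for a lasting supply points towards hydrophobic 1,10-decanediol, but its particles strongly suppress alkaline phosphatase and heighten inflammatory cytokine expression in stimulated macrophages. Diol toxicity probably contributes. You could spend three weeks inhibiting the process you meant to encourage, and then blame AKG.

Pick the diol by what the cells tolerate, ahead of hydrolysis rate. The evidence covers only two, but 1,8-octanediol gives particles that promote differentiation with little effect on those cytokines.

Stir equal masses of AKG and octanediol at 120 °C under vacuum for 36 hours, with no catalyst, and precipitate from dichloromethane into methanol. Dissolve 50 mg in 1 mL of dichloromethane and sonicate for two minutes in 10 mL of 2% polyvinyl alcohol. This gives particles near 100 nm, which outperform the larger homogenized ones. Titrate around 20–30 µg per well in 24-well plates, and require both readouts to beat untreated, diol-only and size-matched PLGA controls.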